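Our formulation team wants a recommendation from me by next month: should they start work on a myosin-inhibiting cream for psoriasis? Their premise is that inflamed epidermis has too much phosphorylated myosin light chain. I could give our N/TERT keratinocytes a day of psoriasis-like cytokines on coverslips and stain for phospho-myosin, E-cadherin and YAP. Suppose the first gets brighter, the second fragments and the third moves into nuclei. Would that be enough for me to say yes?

Images like those come from a single layer of cells attached to a surface, and in that setting psoriasis-like cytokines raise myosin light chain (MLC) phosphorylation. In reconstructed N/TERT epidermis, the same treatment lowers it at 24 hours. My coverslips would therefore support the cream with a change opposite to the one in tissue. Soft gels won't rescue the plan, since monolayers show the rise there too.

The other two stains add no support. Junction disruption and nuclear YAP entry occur in both models, and in monolayers they happen even while myosin is inhibited. I need to measure phospho-MLC in stratified tissue, which takes about two weeks plus sectioning.

First, I'll seed 250,000 keratinocytes per insert in 0.5 mL growth medium. After three days I'll switch to 3D barrier medium, airlift 24 hours later, and culture for 10 days.

Next, I'll treat for 24 hours with IL-17A, IL-1α, oncostatin M, TNFα and IL-22, each at 10 ng/mL, leaving control inserts untreated.

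I'll fix overnight in 4% formaldehyde, cut 5 μm paraffin sections, and retrieve antigen in 10 mM citrate, pH 6.0, at 95°C for 30 minutes.

Then comes the measurement that decides the matter. I'll stain for mono- and diphosphorylated MLC and quantify background-subtracted intensity per field, remembering that this is only a proxy for force. Diphosphorylated MLC outlines cell borders in untreated tissue, as in healthy skin. Cytokines weaken that outline, as in psoriatic skin.

Finally, I'll score the YAP nucleus-to-cytoplasm ratio as its own outcome and examine junction proteins in parallel cultures at 48 hours.

I'm seeding inserts this week and asking the team to hold off on formulation. I expect the treated sections to be dimmer, and on that result I'll recommend against a cream justified by excess myosin phosphorylation.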